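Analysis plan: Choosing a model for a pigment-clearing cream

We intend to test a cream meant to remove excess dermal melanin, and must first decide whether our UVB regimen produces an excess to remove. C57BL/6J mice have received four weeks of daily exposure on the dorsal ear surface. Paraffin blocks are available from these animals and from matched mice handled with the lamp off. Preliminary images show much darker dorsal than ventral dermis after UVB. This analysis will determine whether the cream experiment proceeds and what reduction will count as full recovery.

Both decisions will rest on comparisons with the lamp-off mice. Ventral dermis cannot define normal, because its melanin can drop below control levels during dorsal irradiation while the ear's dermal total barely moves. Using it would inflate the apparent excess and set a recovery target below normal pigmentation.

1. We will stain sections from both groups together and apply the same threshold.
2. We will outline four regions per section: dorsal epidermis, dorsal dermis, ventral dermis and ventral epidermis, with the cartilage dividing the faces.
3. We will record area fraction and melanin-positive area per millimeter of ear length. The latter is primary because it can be summed and is not diluted by thickening.
4. We will average sections within each mouse, then calculate group means. E and S will denote dorsal and ventral dermis after UVB, and E0 and S0 the same regions in lamp-off mice.
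5. We will estimate E/E0, S/S0 and (E + S)/(E0 + S0), each with a confidence interval.
6. We will repeat these calculations separately for the epidermis, where a true overall gain could otherwise be mistaken for a dermal one.
7. We will inspect S/S0 before quoting any dorsal-to-ventral ratio. Even after baseline adjustment, that ratio equals the true fold change multiplied by S0/S.

The regimen will qualify as a model of net dermal excess only if the summed value rises above controls. Full dorsal recovery will mean a reduction of E − E0. Using E − S would demand about twice that if baselines match and the total is conserved.

If the faces change oppositely and the sum is steady, we will record an altered distribution and reconsider the model before testing the cream. That outcome would establish neither exact conservation nor migration of pigment. The ventral decline has support from only one laboratory, so our own estimate will govern the decision.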